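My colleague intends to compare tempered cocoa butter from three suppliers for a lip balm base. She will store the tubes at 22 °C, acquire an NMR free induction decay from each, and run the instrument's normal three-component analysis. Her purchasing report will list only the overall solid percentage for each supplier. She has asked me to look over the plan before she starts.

The plan is sound. With tempered butter, the Gaussian, fixed sinc and liquid model does report about a fifth of the signal as α that diffraction would not support. That would matter if she were comparing crystal forms. Her report uses only their sum, however, and signal credited to the wrong form still counts as solid. A more elaborate distribution fit would shift her totals by no more than about 2 points. She should add the two solid amplitudes, divide by the total including liquid, and proceed with her normal analysis.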